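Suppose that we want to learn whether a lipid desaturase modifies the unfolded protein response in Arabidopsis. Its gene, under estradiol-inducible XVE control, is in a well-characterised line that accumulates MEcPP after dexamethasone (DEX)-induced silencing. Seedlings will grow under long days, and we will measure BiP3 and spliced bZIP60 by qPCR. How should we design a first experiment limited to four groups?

Within the new line, the protein cannot be supplied without also supplying its trigger. When a reagent is compared only with its absence, everything it does is attributed to its advertised function. Cell biologists meet this when an antibody against the marker CD303 labels cultured cells nearly devoid of it, probably via receptors for antibody tails. A tube without antibody gives no warning.

Our reagent is estradiol, and its advertised function is to induce the desaturase. If it also lowers the markers, a neutral protein will look protective, and an aggravating one may look neutral.

Estradiol can indeed lower both markers in MEcPP-stressed plants lacking XVE, with silencing and MEcPP accumulation intact. The parent given both inducers is therefore worth more than an unstressed baseline. After germination, give DEX to all four groups: parent plus vehicle, parent plus estradiol, new line plus vehicle, and new line plus estradiol. Call their mean Ct(reference) − Ct(marker) values y1 to y4. Report the transgene's effect as (y4 − y3) − (y2 − y1), with its confidence interval.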